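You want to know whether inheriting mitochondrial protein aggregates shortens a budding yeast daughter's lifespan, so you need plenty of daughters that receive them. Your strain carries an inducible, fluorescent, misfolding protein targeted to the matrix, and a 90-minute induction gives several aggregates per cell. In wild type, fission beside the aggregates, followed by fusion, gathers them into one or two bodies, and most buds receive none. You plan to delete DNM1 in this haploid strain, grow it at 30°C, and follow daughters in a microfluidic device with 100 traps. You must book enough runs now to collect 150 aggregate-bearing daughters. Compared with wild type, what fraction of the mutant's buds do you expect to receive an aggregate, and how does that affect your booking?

The induction gives several aggregates per cell, and wild type uses fission and fusion to gather them into one or two bodies. Without Dnm1, I expect them to stay more numerous. If each had an unchanged, independent chance of entering the bud, the mutant would give perhaps two or three times as many positive daughters.

That calculation assumes the deletion changes only aggregate number, but it also changes the organelle carrying them. With fusion unopposed, mitochondria become one interconnected net, often collapsed along one side of the mother. The bud is supplied by a tubule drawn out of that net. Bulky, slowly moving aggregates would probably stay in the anchored mesh while membrane and soluble matrix move forward. There are also no small, free mitochondria to carry an aggregate across. More aggregates could therefore be offset by a lower chance of transfer for each.

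A general failure of mitochondrial inheritance is not a serious worry, since these mutants still supply their buds and separate the tubule at cytokinesis. Growth at 30°C adds no heat stress, and the haploid has no remaining DNM1 copy to soften the phenotype. Altered lifespan in the mutant is manageable too, because daughters with and without aggregates will share that genotype.

For the booking, "most buds receive none" gives no exact rate, so I will take one in ten as a planning assumption. A single pulse also supplies a limited stock of aggregates, so I would count on only the first two buds. If 80 of the 100 traps each yield two daughters that can be followed, a run gives about 16 positives. Assuming a tripled rate would suggest only four runs and could leave me far short.

I expect the mutant's fraction to remain a small minority, similar to wild type or lower, and I would book ten runs with no discount for the deletion. I would use the first run to count retained, aggregate-bearing daughters while there is still time to amend the booking. I am moderately confident that there will be no large gain, and much less sure of the absolute rate.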